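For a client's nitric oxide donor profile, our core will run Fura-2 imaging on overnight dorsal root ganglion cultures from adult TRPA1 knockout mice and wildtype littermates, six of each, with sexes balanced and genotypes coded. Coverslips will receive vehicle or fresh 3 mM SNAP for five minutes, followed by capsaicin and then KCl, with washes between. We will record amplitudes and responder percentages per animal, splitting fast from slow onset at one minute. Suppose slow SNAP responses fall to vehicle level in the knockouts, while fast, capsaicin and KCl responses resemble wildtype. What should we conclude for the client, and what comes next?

Losing the slow responses would tell me that they require TRPA1. Unhealthy knockout cultures are an unlikely explanation with capsaicin and KCl responses intact, and coded littermates analysed per animal leave little room for scoring bias or one unusual preparation. The one-minute boundary could misfile some cells, but if slow responders had simply become fast, the fast fraction should have risen.

I am less sure what is activating the channel. The client will read SNAP as nitric oxide, yet in five minutes probably only a small share of the donor releases it. The cells would see comparatively little free NO alongside millimolar parent compound, plus some thiol and disulfide products. TRPA1 responds to many cysteine-reactive chemicals, and even a product present at one percent would reach 30 µM. Slow onset fits accumulating NO, but it also fits gradual channel modification by intact SNAP or its penicillamine-derived products. The knockout would remove the response in every case, and vehicle contains none of these compounds.

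Lowering the dose would reduce all the candidates together, and more mice would only sharpen the same ambiguity. Pursuing TRPV1 as the source of the fast response would also be premature while the stimulus is uncertain.

I will report that slow calcium responses to 3 mM SNAP require TRPA1, that fast responses persist without it, and that neither is yet attributable to NO. Next I will run both genotypes with fresh SNAP beside fully decomposed 3 mM SNAP, matched for solvent and pH, and beside spermine NONOate adjusted by electrode to a similar NO exposure. If spent SNAP reproduces the slow response, its products are sufficient. If it is inactive and the NONOate gives TRPA1-dependent responses, I can reasonably credit NO. Activity with fresh SNAP alone would point towards the parent compound.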